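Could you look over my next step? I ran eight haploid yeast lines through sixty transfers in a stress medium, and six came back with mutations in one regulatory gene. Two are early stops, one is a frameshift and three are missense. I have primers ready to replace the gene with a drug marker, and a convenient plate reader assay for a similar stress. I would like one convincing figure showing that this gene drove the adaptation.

Lists like yours arise because selection keeps whichever versions of a gene help, and those may retain some activity even when they look broken. Your marker replacement removes everything. It may well mimic them, but it could instead be more sensitive than the ancestor, and there is too little evidence to give you odds.

Build the figure around your own alleles. Edit an early stop and two missense changes separately into the ancestor's native gene, changing nothing else. If editing leaves a marker, put it in the control too.

For the main panel, spot tenfold dilutions of the ancestor, each edited strain and its evolved counterpart on your exact transfer medium and on stress-free medium. The knockout can be an extra row. Skip the similar stress, where knockout and alleles could agree despite behaving oppositely in yours. An edit that matches its evolved counterpart is sufficient, however badly the knockout grows.

For support, backcross and check that resistance segregates two to two with the mutation. If the edits recover only part of the resistance, use those spores to map the rest.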